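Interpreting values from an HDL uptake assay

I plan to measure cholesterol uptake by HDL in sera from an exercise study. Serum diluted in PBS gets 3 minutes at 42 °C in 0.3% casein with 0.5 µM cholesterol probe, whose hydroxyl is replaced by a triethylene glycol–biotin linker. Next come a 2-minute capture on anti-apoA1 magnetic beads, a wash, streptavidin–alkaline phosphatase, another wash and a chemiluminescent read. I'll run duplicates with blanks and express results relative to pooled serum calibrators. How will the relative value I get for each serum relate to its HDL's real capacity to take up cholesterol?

Suppose the values proved misleading despite low blanks, close duplicates and consistent calibrators. The step those controls cannot see is how the probe associates with HDL, since the final signal reports only accessible biotin retained on the beads. If the tag did the binding, the assay could reproducibly measure the wrong property.

For that to change the interpretation, tag binding would have to supply a sizeable share of the signal. This is unlikely. Triethylene glycol is hydrophilic, biotin has little affinity for lipid surfaces, and HDL has no established high-affinity biotin site. Weak contacts at 0.5 µM should not survive two washes, whereas the sterol rings and side chain partition strongly into a phospholipid layer. Streptavidin also needs exposed biotin, which favours detection of probe with its sterol buried and its tag outside. A sterol-free biotin–linker control could confirm this and should read near blank.

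A second possibility is that the probe behaves differently from native cholesterol. Without its hydroxyl, it cannot be esterified by LCAT and moved into the particle core. That would matter for a claim about sustained loading, but three minutes mainly samples initial entry into the surface. Differences in absolute insertion rate should largely cancel against a pool measured with the same probe.

The relative value should therefore be a reasonable index of rapid, cell-free cholesterol uptake by the captured HDL, with higher values meaning greater uptake within the calibrated range. It is not an absolute mass of cholesterol or a measure of cellular efflux. Unless the beads are saturated with apoA1, it also reflects how much HDL is present, so apoA1 should be measured before an exercise effect is described as better function per amount of HDL.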